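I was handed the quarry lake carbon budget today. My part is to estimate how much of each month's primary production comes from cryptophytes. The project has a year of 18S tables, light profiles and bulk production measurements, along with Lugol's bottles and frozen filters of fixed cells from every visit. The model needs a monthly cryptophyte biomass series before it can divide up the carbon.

My first instinct is to drop CRY1 and Goniomonas and scale the remaining reads. But plastid-free cryptophytes apparently hide under photosynthetic genus names, sometimes abundantly, so I could credit grazers with fixing carbon. Their share shifts seasonally, which rules out a fixed correction.

I'll build the input from cells instead, counting only cryptophytes with chloroplasts and summing concentration times mean cell volume across taxa. Evidence for the hidden cells is limited, so I'll also label the filters with a cryptophyte probe and see how many positives lack chloroplast fluorescence.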